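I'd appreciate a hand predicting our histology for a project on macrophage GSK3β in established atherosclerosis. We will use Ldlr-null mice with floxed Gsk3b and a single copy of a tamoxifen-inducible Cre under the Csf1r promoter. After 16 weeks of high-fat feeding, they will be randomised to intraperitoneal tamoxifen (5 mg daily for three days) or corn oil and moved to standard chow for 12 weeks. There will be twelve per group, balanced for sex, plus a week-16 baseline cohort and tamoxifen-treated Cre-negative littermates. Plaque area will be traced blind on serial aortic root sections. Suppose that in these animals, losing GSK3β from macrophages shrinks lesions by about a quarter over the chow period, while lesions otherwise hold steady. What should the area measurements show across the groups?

The detail that stands out is the single tamoxifen pulse followed by a 12-week wait. Csf1r-driven Cre will delete Gsk3b in macrophages present at dosing, but monocytes made later from unrecombined stem cells can bring the intact gene back into plaques. For that to erase the effect, replacement would have to occur before the deleted cells had influenced the lesion. Plaque macrophages can persist and divide locally, recruitment tends to fall as cholesterol drops on chow, and the shrinkage you are supposing is what occurs in these animals over that period. Turnover therefore gives no reason to discount it further.

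Setting the week-16 baseline mean at 100, the corn oil group should finish near 100, as should the tamoxifen-treated Cre-negative littermates. The tamoxifen-treated Cre-positive mice should finish near 75, with smaller areas across the serial sections.

Each comparison tells you something different. The drop below baseline shows true regression, the difference from oil shows that induction is needed, and the difference from Cre-negative mice shows that tamoxifen alone is not responsible.

Individual values will overlap. With variation between mice of roughly 25 percent, the effect is about one standard deviation, so twelve per group gives roughly a two-in-three chance of significance in a single comparison. Use one summary value per mouse and include sex in the model. The expected picture is three similar groups and one about a quarter lower.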